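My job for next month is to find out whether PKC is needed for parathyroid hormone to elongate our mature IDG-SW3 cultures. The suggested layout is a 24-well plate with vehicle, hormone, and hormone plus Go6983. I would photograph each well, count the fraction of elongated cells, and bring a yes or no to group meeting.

Drugs aimed at one kinase can give opposite answers. In this very system Go6983 prevents elongation, while the PKC-zeta pseudosubstrate leaves it intact, so I can't let Go6983 speak for PKC. The pseudosubstrate won't settle matters either, as it may simply miss the relevant isoform.

I need a chemically unrelated inhibitor covering the same isoforms as Go6983 on my first plate. I'll reserve wells for early and late blots of PKC substrate phosphorylation, to confirm that each drug works throughout. I'll report a yes only if both hold PKC down and both prevent elongation.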